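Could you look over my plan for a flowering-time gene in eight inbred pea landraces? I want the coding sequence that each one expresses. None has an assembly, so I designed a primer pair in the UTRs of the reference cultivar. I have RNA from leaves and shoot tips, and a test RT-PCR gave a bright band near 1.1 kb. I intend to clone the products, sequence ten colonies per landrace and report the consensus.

Add a second forward primer for all eight landraces before you clone. Even an inbred pea can express two coding sequences if duplicated first exons splice onto shared downstream exons. When their 5′ UTRs differ, one transcript may amplify far better, so your primer can decide the consensus. A bright band does not exclude this, and repeating the PCR repeats the bias.

1. Search the reference for extra first exons, including many kilobases upstream. Copies that are identical there may differ in your landraces.
2. Design two non-overlapping forward primers in the 5′ UTR, one near the start codon and one farther upstream. Run each separately with the same 3′ UTR primer on every landrace, however well the first works.
3. Keep leaves and shoot tips apart, since copies can differ in expression, and clone every product size.
4. Start with about twelve clones per reaction and keep separate tallies. A 95% chance of seeing a form at amplicon frequency f requires ln(0.05)/ln(1−f) clones, or 29 at 10%. Extra clones improve detection but leave the bias intact.
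5. Group clones by coding and UTR sequence together. A rare variant with its own UTR suggests another copy, so look for any singleton among the other primer's clones.
6. Accept one sequence if both primers support it and no alternative recurs, splice variants aside. Otherwise, sequence the genomic locus with its upstream region, assign each transcript to a copy or allele, and report all confirmed forms.

If you need the predominant form, use 5′ RACE from a shared exon. Find which landraces carry each copy by copy-specific genomic PCR, confirming absences by sequencing. Test any suspected loss of function by complementation, because an intact coding sequence does not prove activity.

How often primers reverse a majority is unknown, and two that agree can still miss a divergent copy.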